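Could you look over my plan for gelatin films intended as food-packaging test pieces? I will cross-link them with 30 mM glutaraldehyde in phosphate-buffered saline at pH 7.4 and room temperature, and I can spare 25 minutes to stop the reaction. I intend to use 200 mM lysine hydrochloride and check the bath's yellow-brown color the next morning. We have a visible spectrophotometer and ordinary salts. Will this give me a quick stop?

The usual approach is to add a big excess and trust a dark endpoint, but neither demonstrates speed. Lysine hydrochloride brings salt that slows color formation. In protein-free dilute phosphate with 15 mM glutaraldehyde at pH 7.0 and 25 °C, color forms fastest near 50 mM and more slowly at 200 than at 20 mM. That ranking isn't established for your saline mixture, so choose by measurement.

1. Prepare clear, gelatin-free tubes with your buffer and glutaraldehyde level, at your working pH and temperature.
2. Add lysine hydrochloride to 20, 50, 100 and 200 mM, keeping pH matched. Include 50 mM plus 150 mM extra NaCl, which matches the top dose's chloride and shows what salt does.
3. Follow baseline-corrected absorbance at 437 nm for an hour, then read again at 24 hours.
4. Divide the early values by the final absorbance that the high doses share, taking that as full conversion.

Count the quench within the films' cross-linking time and try rinsing afterward. Use whichever dose has advanced furthest at 25 minutes.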